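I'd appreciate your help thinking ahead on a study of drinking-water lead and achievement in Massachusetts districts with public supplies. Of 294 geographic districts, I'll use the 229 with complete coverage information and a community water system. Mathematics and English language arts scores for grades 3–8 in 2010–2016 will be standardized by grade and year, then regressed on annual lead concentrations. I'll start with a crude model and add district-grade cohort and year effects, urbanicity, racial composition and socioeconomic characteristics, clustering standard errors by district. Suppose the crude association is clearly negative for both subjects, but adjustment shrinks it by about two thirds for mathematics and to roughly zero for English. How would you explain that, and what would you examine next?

Lead usually enters water from service lines, solder and fixtures, so it tracks old housing. Old housing also brings lead paint and, in many districts, poverty. The crude coefficient therefore carries these disadvantages along with any effect of water. Such confounding could easily account for most of the association.

From the tap, only part of the lead reaches the dataset. Compliance figures typically summarise first-draw samples from a few higher-risk homes as a 90th percentile, and many systems sample only every three years. Children also drink at school, from private wells or from bottles, and flushing or filtering removes some lead before ingestion. District-grade cohort effects discard stable differences between districts, leaving annual fluctuations in which this measurement error looms larger. If half the remaining variation were random noise, a true slope would be roughly halved, so attenuation could contribute materially to the shrinkage.

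Once absorbed, lead passes into blood, brain and bone, and much of the lasting harm occurs before school age. Cohort effects absorb that early exposure, so the adjusted model mainly tests whether recent changes in water lead accompany changes in scores.

The likeliest explanation is that the crude associations largely reflect differences between the communities with higher and lower lead, with some additional attenuation from noisy exposure data. The mathematics remainder is compatible with a small effect or residual confounding, while the English result does not establish safety. Next, add the fixed effects and covariates separately on the same sample to locate the shrinkage, and check how much lead variation remains within cohorts, using years with actual sampling. Test the mathematics and English coefficients directly against each other before claiming subject specificity. Then examine early-childhood and lagged exposure, housing age and blood lead data, and use future water lead as a negative control, since a similar association there would suggest confounding by district trends.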